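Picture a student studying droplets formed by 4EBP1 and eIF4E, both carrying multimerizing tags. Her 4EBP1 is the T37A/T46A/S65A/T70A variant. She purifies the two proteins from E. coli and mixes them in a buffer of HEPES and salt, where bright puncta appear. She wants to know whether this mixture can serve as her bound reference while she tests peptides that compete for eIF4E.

You may recall that in living cells this variant can gain further puncta upon mTORC1 inhibition, apparently because other sites are still being phosphorylated. Labs disagree on that, so you would check it with Torin1 in any cellular version. But look at what is in her tube. She has bacterially made proteins, with no kinase and no ATP, so there is no mTORC1 regulation to relieve. She needs no further mutations. She should use the mixture as her reference, hold protein concentrations constant, and compare each peptide with vehicle.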